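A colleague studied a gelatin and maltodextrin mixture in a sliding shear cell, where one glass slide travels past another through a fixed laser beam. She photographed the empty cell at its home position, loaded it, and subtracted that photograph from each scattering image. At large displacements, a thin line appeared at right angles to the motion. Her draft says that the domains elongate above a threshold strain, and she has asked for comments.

Subtracting one empty-cell image is the customary correction, but it assumes that the background stays constant as the slide moves. Here, each displacement puts different glass in the beam. A mark away from the home position could produce a line only at large strain, imitating a threshold. Crossed polarizers would not rule this out.

She should photograph the empty cell throughout its travel, keeping the original beam position, polarizers, exposure, and gain. If lines appear, she should clean the glass or use a clear stretch, then repeat the measurement. Any persistent artifact needs a mask sized from those photographs and held constant across strains, with its pixels treated as missing. Only then should she plot intensity around a fixed ring outside the beam stop. Features behind the mask remain unresolved.

The line may well be real, and there is little evidence on how often fixtures cause such patterns. If it is absent at every empty position, survives cleaning and reloading, and tracks strain reproducibly, she can interpret it as micron-scale elongation. Until then, her draft should call its origin undetermined.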